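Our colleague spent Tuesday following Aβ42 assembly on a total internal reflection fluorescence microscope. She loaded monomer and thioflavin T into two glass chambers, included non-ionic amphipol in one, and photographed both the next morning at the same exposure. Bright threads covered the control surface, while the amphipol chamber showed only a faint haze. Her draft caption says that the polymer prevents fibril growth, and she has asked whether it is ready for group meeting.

The caption goes beyond the evidence. This microscope sees a fibril only when dye binds it, so it has the same blind spot as a plate reader. Monomer incubated with amphipol can produce many fibrils that barely fluoresce. Polymer may cover the binding grooves, though this explanation is unproven and the evidence comes from a narrow set of conditions. Photographing more chambers would not settle the matter.

She should repeat the incubation and, once the control has formed fibrils, take both mixtures for negative-stain electron microscopy, resuspending any settled material. A reasonable start is about 15 μM peptide, adsorbed for one minute on glow-discharged carbon grids and stained with 0.75% uranyl formate. She should compare several fields and look for particles along any fibrils. An amphipol-only grid is also needed, because empty polymer particles resemble small oligomers.

If the dark mixture is full of fibrils, the dye missed them. If fibrils are absent there but common in the control, suppression is supported. Meanwhile, the caption should say only that thioflavin T fluorescence was reduced.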